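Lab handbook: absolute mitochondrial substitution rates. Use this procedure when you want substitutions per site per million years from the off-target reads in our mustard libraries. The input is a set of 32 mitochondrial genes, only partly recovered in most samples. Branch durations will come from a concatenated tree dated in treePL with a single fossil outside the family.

1. Date the tree three times, requiring 5, 15 and 25 genes per sample. In at least one plant family dated this way, that last tightening makes the mitochondrial crown roughly 30% younger, which raises inferred rates.
2. Compare ages even when backbones match, because stable branching and narrow bootstrap intervals can conceal 15–20 million years.
3. Date codon-aware and ordinary alignments with identical topology and settings, to isolate any alignment effect.
4. Vary smoothing and calibration bounds on one tree, to test the dating itself.
5. Since no filter is known to be most accurate, calculate rates from every timeline and publish their range.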